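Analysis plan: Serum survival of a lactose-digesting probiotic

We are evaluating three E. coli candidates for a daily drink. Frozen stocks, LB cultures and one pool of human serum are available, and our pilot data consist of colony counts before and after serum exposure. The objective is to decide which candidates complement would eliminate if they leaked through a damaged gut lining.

We will grow every candidate in M9 glucose as well as LB before exposure, because cells killed after LB growth can multiply in serum after minimal-medium growth. For each medium, we will calculate uncapped F = CFU(3 h)/CFU(0), with heat-inactivated serum as the control. The highest F in normal serum will decide the classification, and values above one will flag a hazard. Minimal-medium cultures seem closer to gut-derived cells, but support is limited, so where feasible we will confirm with uncultured fecal bacteria from mice colonized with each candidate alone.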